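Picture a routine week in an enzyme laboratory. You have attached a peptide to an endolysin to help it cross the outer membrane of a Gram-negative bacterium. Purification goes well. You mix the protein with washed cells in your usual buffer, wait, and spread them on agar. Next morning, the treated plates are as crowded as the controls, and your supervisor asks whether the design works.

Vary the buffer and the pH independently before you answer. Draw a square with Tris and HEPES down the side, both 20 millimolar, and pH 7.4 and 8.0 across the top. Each box gets two tubes of about a million cells per milliliter, one with enzyme and one with an equal volume of its storage buffer. Hold them at 37 degrees, checking the pH warm. Neutralize and plate at zero, one, three, six and twelve hours. Divide control counts by treated counts and take the base-ten logarithm, provided the controls stayed alive.

Why bother, when plates seem so conclusive? They only tell you what happened in that liquid. Even without salt, Tris at 7.4 can show nothing while a neighboring box shows a thousandfold kill or more. Replating from the original tube will never reveal it.

Please don't memorize "HEPES is better." We have few examples and no established mechanism. Fill in the square for each protein, and repeat any success with three separate cultures. Even then, you have shown conditional activity, and performance in real use needs its own experiment.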